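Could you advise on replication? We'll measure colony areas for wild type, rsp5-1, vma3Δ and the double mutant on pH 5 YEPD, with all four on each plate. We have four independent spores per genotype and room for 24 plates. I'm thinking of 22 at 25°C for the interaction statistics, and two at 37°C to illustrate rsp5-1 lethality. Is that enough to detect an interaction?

Before counting plates, look at why you've divided them that way. You are treating one condition's outcome as settled, although the expectation comes from a different medium. Conditional lethality doesn't always survive a change of recipe, and when it doesn't, the useful comparison may lie where you have hardly replicated.

That applies to your two warm plates. They won't illustrate lethality, and they would cover only half your spores in a condition where a strong interaction is expected. On YEPD buffered to pH 5, rsp5-1 grows at 37°C, as does glc7-12, for reasons still unknown. Combine either with a vma deletion and growth there is very poor.

I'd arrange your spores into four sets, each containing all four genotypes. Plate every set in duplicate at pH 5 at each temperature, which takes 16 plates. Use the other eight for wild type and rsp5-1 on unbuffered YEPD, one per set per temperature. Those will supply your picture of temperature sensitivity.

Treat spores as the replicates, and compare each double's relative fitness with the product of the singles' values from its plate. The evidence for suppression is qualitative, so don't assume wild-type colony size in a power calculation. Use the sizes and scatter from this first 37°C series to decide whether you need more spores.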